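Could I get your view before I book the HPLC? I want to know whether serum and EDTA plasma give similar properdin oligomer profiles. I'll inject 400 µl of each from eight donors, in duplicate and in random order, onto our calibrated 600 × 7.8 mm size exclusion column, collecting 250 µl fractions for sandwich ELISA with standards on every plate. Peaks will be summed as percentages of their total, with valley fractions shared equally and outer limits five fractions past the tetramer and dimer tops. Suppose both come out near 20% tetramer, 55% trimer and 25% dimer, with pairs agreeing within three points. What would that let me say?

The two samples first diverge at collection. During clotting, properdin could be released from neutrophils, retained in the clot or bound to activated C3, whereas EDTA suppresses clotting and complement activation. Any resulting shift in oligomers is part of what the comparison should detect.

On the column, dilution could erase a difference if the oligomers re-equilibrated. However, properdin dimers, trimers and tetramers are stable under native conditions and should not exchange appreciably during a run. The 400 µl injection is about 1.4% of the 29 ml bed, which is reasonable, and three distinguishable peaks would show that useful resolution survived fraction collection.

At the ELISA and summation steps, some information is left behind. Larger oligomers may respond differently, and sharing valleys misassigns a little material, but both effects apply to each matrix and would have to be severe to conceal a substantial shift. EDTA elutes well after properdin and should not affect detection. Material lost uniformly, or eluting outside the limits as aggregates or large complexes, does not enter the percentages, so the conclusion covers the three measured species.

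The result would support saying that serum and EDTA plasma give similar distributions of immunoreactive properdin, about 20:55:25 for tetramer, trimer and dimer, agreeing within three percentage points in these eight donors. Either sample type would be suitable for this profile under the handling used, although equal total concentrations would be a separate claim. The design answers the question, and the HPLC can be booked.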